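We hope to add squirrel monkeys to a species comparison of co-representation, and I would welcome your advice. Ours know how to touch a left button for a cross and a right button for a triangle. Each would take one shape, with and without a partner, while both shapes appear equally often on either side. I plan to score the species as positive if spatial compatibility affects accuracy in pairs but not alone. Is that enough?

A quick positive could mistake a broken control for social cognition. An animal that touches on every solo trial scores 50% on both compatible and incompatible trials, so it cannot show an effect. Capuchins on joysticks do this after two-choice training, then show a solo effect once taught go/no-go. Constant responding also occurs in manual tasks with marmosets and Tonkean macaques, so plan for it in your species.

Findings are mixed across labs, so first count go and no-go responses and calculate absolute accuracy. Clearly selective animals can be analysed as they are.

For those near 100% on both rates, withholding training is the first thing to try, though it is untested with your species and buttons. Centre the shapes, reward correct touches and correct waits, and give 5 s timeouts for errors. Expand the window from 1 s to 5 s, progressing after two consecutive 40-trial blocks at 80% or better. Then repeat the solo test, and score the species using only monkeys that withhold selectively in it.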